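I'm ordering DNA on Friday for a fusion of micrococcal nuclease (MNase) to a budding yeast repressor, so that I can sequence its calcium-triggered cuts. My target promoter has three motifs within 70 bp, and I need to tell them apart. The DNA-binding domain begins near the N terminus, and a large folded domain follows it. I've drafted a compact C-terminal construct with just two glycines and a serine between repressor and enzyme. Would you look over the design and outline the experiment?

Each fragment end arises when MNase, swinging from the protein's terminus, meets exposed DNA. Your folded domain may hold that terminus well away from the motif, so three connecting residues could give you no cleavage at all.

Change the order to the established linker of about 33 residues, with its triple FLAG and cloning residues, followed by MNase 83–231. For a different cutting pattern, also tag the N terminus. The reach explanation is unproven and few factors have been examined, so you can try your compact design, but only beside the long version.

Before making derivatives, check for calcium-dependent cutting, because growth and blots cannot establish it. If the repressor is abundant, expect a gel smear by about 2.5 minutes, when free nuclear MNase barely cuts.

Next, sample at 10–60 seconds and pick the best signal over background at known sites. Scale per-base end counts by genome size over mapped fragments, and subtract similarly scaled free MNase. Average isolated, oriented motifs to learn one site's pattern, then mutate your three motifs individually to assign the peaks.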